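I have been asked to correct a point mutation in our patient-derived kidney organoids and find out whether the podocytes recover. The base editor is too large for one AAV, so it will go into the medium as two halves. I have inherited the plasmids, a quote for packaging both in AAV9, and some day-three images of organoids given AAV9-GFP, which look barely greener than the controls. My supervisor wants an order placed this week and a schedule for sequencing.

I should plan on AAV6 and confirm it with a reporter before ordering the editor. A cell needs both halves, so poor delivery would leave me unable to interpret a failed rescue. AAV9 earned its name in animals and often does little in culture. I expect AAV6 to light up most of an organoid where AAV2 is faint and AAV9 is dark. Smaller organoids are unlikely to fix this, because the gap persists in flat renal cultures.

My plan is as follows.

1. I will get one GFP cassette in AAV6, AAV2 and AAV9, and leave some organoids untransduced.
2. I will dissociate siblings for a cell count and dose at 100,000 vector genomes (vg) per cell. The volume in mL is cells × vg per cell ÷ titre in vg/mL, so 50,000 cells need 5 µL of a 1 × 10^12 vg/mL stock.
3. The vector will go straight into the medium, with one intact, suspended organoid in each well of a low-adhesion 96-well plate.
4. At 72 hours I will image, dissociate and measure the GFP-positive share of live single cells, gating on the untransduced sample.
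5. I will section spare organoids to see their cores, staining PODXL for podocytes and LTL for proximal tubules. The organoid evidence for AAV6 is thin and rests on imaging, so I need to see that my podocytes are reached.
6. I will then repeat with the editor and keep the lowest dose that gives enough coverage without lowering viability or raising injury markers.

Even a thoroughly green organoid will not promise much correction. A split editor may manage only single-digit percentages, and the level can shift over time. I will schedule sequencing and podocyte readouts across several weeks, and ask that the packaging order wait for the pilot.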